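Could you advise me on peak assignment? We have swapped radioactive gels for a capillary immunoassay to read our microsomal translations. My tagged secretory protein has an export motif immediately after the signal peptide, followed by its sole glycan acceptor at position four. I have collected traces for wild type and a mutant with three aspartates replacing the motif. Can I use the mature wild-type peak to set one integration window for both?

That window could miss your processed mutant. Acidic residues before an intact sequon can block glycosylation without disturbing cleavage, leaving the mutant one glycan lighter. Wild type can acquire its glycan despite engaging the receptor beside it during synthesis.

Make asparagine-to-glutamine versions of both, treat all four translations with proteinase K, and run them with and without Endo H digestion. Confirm that your capillaries resolve wild type's shift. An unshifted mutant peak aligned with both standards is cleaved and glycan-free. Set windows only afterward, since the limited findings differ between labs and some acidic mutants remain glycosylated.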